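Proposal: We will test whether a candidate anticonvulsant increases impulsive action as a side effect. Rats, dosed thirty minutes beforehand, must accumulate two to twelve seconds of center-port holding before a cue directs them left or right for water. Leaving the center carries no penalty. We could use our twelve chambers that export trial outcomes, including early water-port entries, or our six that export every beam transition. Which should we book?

Review: The choice turns on how far an action must proceed before it is recorded. When a safety test needs both the harmful event and some later step, harm that omits that step passes as safety. In kidney cells grown on chips, for instance, some compounds kill without raising the usual injury marker in the outflow, possibly because they reduce its shedding from the cells.

Here the harm is a failure to wait, and the later step is travelling to the water port. Trial outcomes omit every departure that the rat abandons, so the larger set of chambers could clear a drug that does impair waiting.

Book the six, and name incomplete premature responses as a primary endpoint beside early entries. They are roughly two to seven times as common and can separate groups when entries do not, although this drug's effect on either is unknown. Count each pre-cue withdrawal that ends in a prompt return without a water-port visit, allowing several per trial. Divide by trials, excluding corrections, and test dose, hold length and their interaction, paying particular attention to holds beyond four seconds.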